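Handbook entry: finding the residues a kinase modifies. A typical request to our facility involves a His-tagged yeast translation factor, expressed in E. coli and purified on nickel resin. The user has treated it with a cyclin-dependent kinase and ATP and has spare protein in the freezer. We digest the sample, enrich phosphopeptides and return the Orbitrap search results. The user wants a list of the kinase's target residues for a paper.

The telling detail is that a bacterial product is being enriched, which can expose traces of phosphate unrelated to the added kinase. Search scores cannot distinguish these from targets.

1. Prepare at least three kinase reactions and three containing just substrate and ATP, from one batch. This step matters most, because background is sporadic and a lone control can miss much of it.
2. Spike in β-casein, then digest, enrich, measure and search all tubes alike, so that recovery can be compared. Inject controls first to avoid carryover.
3. Tally each site's detections over all its peptides, and extract normalised peak areas from every run, because an unidentified peptide may still be present.
4. Accept sites found reproducibly with kinase alone, or elevated over controls beyond replicate scatter. Leave the rest unassigned, and print control results alongside so readers can judge.
5. Confirm key sites by comparing radiolabel incorporation into wild-type and alanine-mutant protein, with substrate-only and kinase-only tubes, since this counts only new phosphate.

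Not every laboratory sees this background, so check each preparation. If replicated controls are blank, assign reproducible sites directly to the kinase preparation.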